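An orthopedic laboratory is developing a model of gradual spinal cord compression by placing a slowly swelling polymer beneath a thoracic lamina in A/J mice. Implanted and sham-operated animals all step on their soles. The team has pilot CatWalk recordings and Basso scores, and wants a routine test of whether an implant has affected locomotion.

**1. Could a regularity index below 90% identify affected animals?**

No. A/J mice score roughly 50% without any lesion, and their print positions also look abnormal. That cutoff would flag healthy animals. Even a comparison with shams could fail, because the poor baseline can conceal mild damage.

**2. What should the team try instead?**

It should start with girdle support, the percentage of analyzed time spent solely on the two front paws or solely on the two hind paws. The percentage spent on all four comes next. Mice can alter how they carry their weight without their step order getting worse. Average three or more unbroken crossings for each animal, and test against concurrent A/J shams in both directions.

**3. Can these measures be adopted immediately?**

No. Their backing is narrow and concerns mild contusion, so using them for compression is an extrapolation. Check that they separate the pilot groups at the intended endpoint, including after adjustment for walking speed. Demote any measure that stays flat while Basso scores show a deficit.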